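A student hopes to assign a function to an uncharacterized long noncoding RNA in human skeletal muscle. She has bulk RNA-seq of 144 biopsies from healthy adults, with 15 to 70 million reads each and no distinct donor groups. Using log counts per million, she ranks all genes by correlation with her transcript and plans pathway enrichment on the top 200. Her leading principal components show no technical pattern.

**Question 1. What must she check before running the enrichment?**

She must test every normalized gene for Spearman correlation with L, the log total of filtered raw counts. About 95% should lie within ±2/√144, or ±0.17. Many genes respond disproportionately to library size, so dividing by the total can leave or introduce dependence that leading components miss, even in one batch.

**Question 2. How could this suggest the wrong function?**

Genes sharing her transcript's trend with L climb the ranking, while true partners with opposite trends sink. For transcript A and gene B, she should compare rAB with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. Suppose rAB is 0.64 and both genes correlate with L at 0.8. The partial correlation is then zero, so that gene offers no evidence of shared function.

**Question 3. What should she do if dependence is widespread?**

Lacking groups for pseudo-replicates, she should regress each gene's log expression on L, rank by residual correlations, and only then run the enrichment. This can erase biology linked to L, so leading partners need confirmation on another platform. With negligible dependence, her original ranking stands.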